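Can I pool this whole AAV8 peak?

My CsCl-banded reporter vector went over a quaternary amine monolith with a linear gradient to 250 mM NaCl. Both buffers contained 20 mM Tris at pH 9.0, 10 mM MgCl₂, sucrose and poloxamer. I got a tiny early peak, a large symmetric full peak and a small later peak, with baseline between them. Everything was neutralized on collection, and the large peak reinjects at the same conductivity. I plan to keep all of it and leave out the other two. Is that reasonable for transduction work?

Yes, pool the large peak from baseline to baseline.

The time to distrust an AAV8 main peak is when the separation was run without magnesium, or at a low level nobody has verified. Full capsids displaying the negatively charged VP1-unique region can then overlap the ordinary ones. CsCl does not remove them, and they may transduce somewhat less well, although the evidence for that is slim. In that situation you would change the buffers before choosing fractions.

Your buffers already contain 10 mM MgCl₂, which is the condition that moves those particles into a peak of their own. You also have a cleanly separated later peak where they would be expected, and you are leaving it out. The straightforward reading of your chromatogram therefore holds, and the reinjection supports it.

There is no reason to screen more buffers or shave the back of the main peak, which would mostly cost you good vector. Combine those fractions, exchange them into your storage buffer, measure the genome titer and carry on with your usual transduction assay.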